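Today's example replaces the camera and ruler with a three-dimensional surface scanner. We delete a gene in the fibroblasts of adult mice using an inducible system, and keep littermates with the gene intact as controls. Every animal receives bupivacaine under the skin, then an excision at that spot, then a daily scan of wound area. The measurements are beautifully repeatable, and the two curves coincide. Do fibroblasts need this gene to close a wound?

Answer no, and you may discard a gene that matters. Bupivacaine can hold back early healing for days, stripping controls of their lead even though wounds finish on schedule. Neither equal dosing nor a better scanner restores that lead. Before calling the gene dispensable, randomise both genotypes to drug or saline, giving all mice other veterinarian-approved analgesia. Compare the fraction of wound remaining across days 0–5. If the drug slows controls and shrinks the genotype gap, you have evidence of masking. Laboratories disagree about this effect, so test it in your model.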